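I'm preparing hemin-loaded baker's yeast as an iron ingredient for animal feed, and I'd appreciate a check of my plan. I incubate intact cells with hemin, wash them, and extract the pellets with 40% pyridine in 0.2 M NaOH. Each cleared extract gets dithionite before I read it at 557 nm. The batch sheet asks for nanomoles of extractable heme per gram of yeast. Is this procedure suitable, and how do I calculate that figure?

You add dithionite before your only reading, so you are measuring total heme, and your usual reagent is suitable.

Strong pyridine causes trouble when the question is how much hemin the living cells reduced. It raises the ferrous signal, probably by letting cellular reductants escape, so that measurement calls for a quick 10% wash and cell removal first. You deliberately reduce everything anyway. Heme that turns ferrous early contributes the same final absorbance, and you need neither gentle extraction nor an anaerobic chamber.

Carry on extracting a weighed pellet and spinning out the debris. Dilute the supernatant with an equal volume of phosphate-buffered saline. To 900 µL, add 10 µL of fresh 0.5 M dithionite in 0.5 M NaOH, cap the cuvette, and scan from 500 to 600 nm until the peak levels off.

With a 1 cm path, heme in µM is 1000 × blanked, baseline-corrected A557 / 34.7. Multiply by two for the dilution and by the original extract volume in milliliters to get nanomoles, then divide by pellet mass in grams. Include unloaded yeast to see the cells' own contribution.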